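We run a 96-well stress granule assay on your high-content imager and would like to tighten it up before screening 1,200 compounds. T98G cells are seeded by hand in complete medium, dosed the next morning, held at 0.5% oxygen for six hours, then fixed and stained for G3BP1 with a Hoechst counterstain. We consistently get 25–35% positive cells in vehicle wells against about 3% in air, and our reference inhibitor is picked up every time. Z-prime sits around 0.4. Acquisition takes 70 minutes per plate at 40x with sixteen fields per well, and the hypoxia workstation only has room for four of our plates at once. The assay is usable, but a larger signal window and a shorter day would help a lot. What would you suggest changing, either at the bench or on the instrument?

I'd start by imaging at 20x with four to six fields per well. Four cover the same area as your current sixteen and should bring acquisition to roughly 20 to 30 minutes. Reimage an existing plate to confirm that small granules are still detected, aiming for at least 500 cells per well.

For the window, I'd try these in order:

- Retune the analysis on existing images. Compare granule count or area per cell with percent positive, then validate the best measure on another plate.
- Check your medium for sodium pyruvate, which can suppress hypoxic granules. If present, try rinsing and dosing in pyruvate-free complete medium an hour before hypoxia. This may not help T98G at six hours, so pilot it with and without 1 mM pyruvate, including air controls and your reference inhibitor.
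- Dose in medium equilibrated overnight at 0.5% oxygen, and keep volumes low and consistent, since dissolved oxygen delays the response.
- Fix inside the workstation if permitted, or immediately on removal, because granules can dissolve on reoxygenation.
- Seed with a dispenser if available, and rest plates for 30 minutes at room temperature to reduce edge effects.
- Compare four, six and eight hours at three seeding densities. Without pyruvate, try two hours too.

With 80 compounds and 16 controls per plate, you need 15 plates, or four workstation runs per replicate. Store fixed plates in PBS at 4°C and image the next day to shorten each session.

Aim for a Z-prime above 0.5, but 0.4 is workable if you screen in duplicate. Use nuclear counts to flag toxicity and confirm hits by dose response.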